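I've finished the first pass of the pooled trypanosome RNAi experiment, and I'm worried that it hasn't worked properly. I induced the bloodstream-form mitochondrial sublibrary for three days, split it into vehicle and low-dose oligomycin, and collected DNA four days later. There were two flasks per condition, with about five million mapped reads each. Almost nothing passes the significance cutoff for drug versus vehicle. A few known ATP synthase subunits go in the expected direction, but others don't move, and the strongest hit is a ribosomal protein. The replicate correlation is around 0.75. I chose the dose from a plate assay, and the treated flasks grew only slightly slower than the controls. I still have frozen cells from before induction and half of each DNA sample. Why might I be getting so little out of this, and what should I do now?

Most likely the selection was too gentle. The treated flasks barely slowed, and partial ATP synthase depletion sensitizes bloodstream cells only modestly to oligomycin, so small effects would disappear in two noisy replicates. Plate doses also transfer poorly to flasks at different densities. Meanwhile, the strongest knockdowns may have dropped out of both arms before you could compare them.

First, sequence DNA from your uninduced stock and compare it with vehicle. Loss of known essential genes confirms that RNAi worked and shows which subunits had already gone. Repeat the PCR on some saved DNA too. Poor agreement between preparations of one sample means you need more template and fewer cycles, whereas good agreement points to culture variation or bottlenecks. More reads are unlikely to help. Test the ATP synthase subunits as a set, and distrust the ribosomal hit until independent fragments agree, since slow growth alone can alter drug response.

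Then pilot three or four doses in flasks, including a known subunit knockdown. Try carboxyatractyloside alongside oligomycin, since blocking the ADP/ATP carrier that supplies the enzyme can separate such knockdowns much better. It may not carry over to pools, can also pick up ATP supply defects, and needs up to millimolar doses, so check solubility and cost. Choose the drug and dose giving the best separation while slowing control growth by no more than about 30 to 50%. Rerun with three or four replicates, at least 500 cells per construct at every passage, and drug added after one day of induction. Keep cells below a million per ml, renew inducer and inhibitor at each dilution, and collect at the split and after roughly 8 and 15 doublings. If the pilot shows no separation, switch to sorting on TMRE after a brief oligomycin challenge.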